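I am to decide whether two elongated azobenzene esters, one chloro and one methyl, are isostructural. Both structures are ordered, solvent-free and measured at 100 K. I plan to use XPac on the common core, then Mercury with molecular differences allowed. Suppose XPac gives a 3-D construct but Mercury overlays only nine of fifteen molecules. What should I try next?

The unlike substituents shouldn't themselves block the match, since I will have told Mercury to allow them. I would really be facing two tests that count different things. A search free to pick its own subset can succeed by leaving out exactly what a fixed sample is forced to include. XPac does the picking here, so believing it, and relaxing Mercury until it agrees, could erase a real packing difference.

My next move is therefore to display the construct, because XPac can reach 3-D similarity on alternate molecules only. I'll see whether any skipped molecules are Mercury's mismatches, and look for a doubled axis with the cells in a common setting. If the mismatches are merely borderline, I'll reconsider the tolerances. Even fifteen of fifteen could be just one double layer, stacked differently, so I'll rerun with 30, starting at 20% and 20°, and confirm that the cluster reaches further. Unless the construct takes in every molecule and all 30 overlay, I'll describe only the shared part and how the rest differs.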